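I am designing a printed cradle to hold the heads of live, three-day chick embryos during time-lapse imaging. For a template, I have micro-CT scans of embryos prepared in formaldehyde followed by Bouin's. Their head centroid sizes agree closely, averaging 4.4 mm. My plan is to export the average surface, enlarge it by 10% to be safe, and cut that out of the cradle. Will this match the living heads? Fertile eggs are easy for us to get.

A cradle made that way could be too tight and have the wrong contours. In day 10.5 mouse embryos, Bouin's can take 26–27% off linear head size, well beyond the 10–20% people often allow. If chicks behave similarly, your enlarged cavity would still be about a fifth too small.

Living size is approximately the measured size divided by the fraction retained. Borrowing the mouse value gives 4.4 / 0.735, or about 6 mm, which means enlarging each axis by 36%. Centroid size scales as a length, so no cube root is needed.

Treat that only as a first guess. Support for the factor is slim, other labs get varying results, and chick tissue may respond differently or shrink unevenly. Since you have eggs, measure your own factor before printing.

1. Stage a batch of embryos and distribute them between your present protocol and overnight 4% formaldehyde with 5% glutaraldehyde. Give the second group an hour in iodinated contrast agent before scanning.
2. Photograph every embryo under liquid in a consistent pose when freshly dissected, once fixed, and once scanned.
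3. Mark identical landmarks throughout. Square their distances from their centroid, sum them, and take the square root to get centroid size.
4. Within each group, divide the mean at each step by the fresh mean. Scale your old template by the reciprocal of the Bouin's post-scan fraction, recording the original size, factor, and rounded result.
5. Assess contours by superimposing the landmarks, regressing out stage, and finding each embryo's Procrustes distance from its fresh configuration.
6. On separate days, reposition and remeasure about ten embryos. Processing effects should exceed this repeat error, and an altered resting pose can masquerade as deformation.

If the contours have changed, enlargement will not repair them, so build a new template from the less distorted group. Formaldehyde–glutaraldehyde mixtures shrink mouse heads just 2–8%, but do not choose on size alone. The 1% glutaraldehyde version holds size especially well yet can deform during scanning in air, possibly by sagging.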